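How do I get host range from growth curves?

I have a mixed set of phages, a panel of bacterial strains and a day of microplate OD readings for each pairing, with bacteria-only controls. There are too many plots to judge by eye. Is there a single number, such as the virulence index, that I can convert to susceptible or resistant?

Use R = AUC(with phage)/AUC(same strain alone), where AUC is the area under the curve, always from 0 to 24 hours. Start with R < 0.8 as susceptible, and make sure control noise cannot reach it.

The virulence index quits once the control enters stationary phase, so a broad phage that lyses later can seem to have no hosts. To describe quickness, give a second number, namely when cumulative R first crosses below 0.8.

Only a few late lysers are well described. You can find out whether your set includes any by scoring both ways and viewing just the conflicting plots.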